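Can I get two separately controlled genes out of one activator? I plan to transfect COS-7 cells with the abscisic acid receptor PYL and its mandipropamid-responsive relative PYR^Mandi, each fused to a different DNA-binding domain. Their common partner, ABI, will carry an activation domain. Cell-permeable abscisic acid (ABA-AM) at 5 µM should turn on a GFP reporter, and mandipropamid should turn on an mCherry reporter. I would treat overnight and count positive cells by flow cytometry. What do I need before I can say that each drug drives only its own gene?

You need to show that each receptor ignores the other's drug, and your ABA-AM dose puts that in doubt. In COS-7 cells, 5 µM ABA-AM weakly induces ABI binding to PYR^Mandi, so your green input may also give some red output. Mandipropamid does not detectably activate PYL, but insensitivity in one assay doesn't guarantee it in another, so test both directions.

1. Start with 200 nM ABA-AM. In short treatments of these cells, it recruits ABI to PYL within ten minutes and keeps off-target binding below a tenth of complete binding. It is no established threshold, and an overnight exposure may shift the usable dose.
2. Express each receptor on its own, anchored to a visible cellular structure, together with fluorescent ABI.
3. Give each receptor vehicle, ABA-AM or mandipropamid in separate wells, using your real doses and overnight exposure. That makes six conditions. Compare how much ABI gathers at the anchor in each.
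4. If the wrong drug looks like vehicle for both receptors, repeat the three treatments on the cytometer with your complete two-receptor circuit. Read both colors in every sample. You want mCherry after ABA-AM, and GFP after mandipropamid, to match vehicle. Compensate with single-color samples so that spectral spillover isn't mistaken for expression.
5. If either drug activates the wrong receptor, first try lowering its dose. Then check that its own reporter still comes on strongly enough, since you may lose intended binding too.

Simply seeing green with one drug and red with the other would miss a weak second response, and the extra comparisons cost only a few wells.

Keep this pair if some dose gives enough GFP with an amount of mCherry you can tolerate. If none does, replace the abscisic acid arm with the gibberellin system, which shows no detectable cross-talk with the mandipropamid system, and give that arm its own activator fusion in place of ABI.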